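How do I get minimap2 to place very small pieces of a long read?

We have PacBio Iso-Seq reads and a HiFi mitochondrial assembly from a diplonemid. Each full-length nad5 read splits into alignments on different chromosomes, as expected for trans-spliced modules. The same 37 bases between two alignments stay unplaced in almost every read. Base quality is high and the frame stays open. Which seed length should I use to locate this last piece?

Leave the seed length alone until you have looked just beyond the two adjoining alignments. Diplonemid modules often end in dense clusters of A-to-I and C-to-U edits. An accurate long read reports these faithfully, and the mapper clips them as a run of mismatches. Even short seeds can fail there. Read support and an open frame would look the same for an edited end as for a separate module.

Take about 60 genomic bases following the upstream alignment and 60 preceding the downstream one, both in transcript orientation. In these flanks and in the read, replace G with A and T with C. Continue each alignment into the 37 bases without gaps, remembering that each side may supply a share.

Now restore the letters. Differences should be genomic A to read G, or genomic C to read T. A recoded match of L bases has a chance probability of roughly 0.5^L, so three or four bases mean little.

If the flanks fit, lengthen those modules and add none. If they fail, search all contigs and raw HiFi reads in the recoded alphabet, leaving the stretch unassigned meanwhile.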